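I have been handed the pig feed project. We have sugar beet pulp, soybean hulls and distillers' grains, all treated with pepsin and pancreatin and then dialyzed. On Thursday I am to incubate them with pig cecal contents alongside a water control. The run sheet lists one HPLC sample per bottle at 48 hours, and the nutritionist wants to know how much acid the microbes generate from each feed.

I must sample every bottle as soon as the inoculum goes in, then spin the samples and freeze the supernatants. Any of these feeds could still hold acids after dialysis, and the water control would tell me nothing about those. The distillers' grains, for instance, could finish above the control in lactate even while the microbes were using it up.

For each acid, I will take each bottle's 48-hour value minus its own initial value, then deduct the corresponding change in the control. The nutritionist will get those net changes with each feed's starting concentrations beside them.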